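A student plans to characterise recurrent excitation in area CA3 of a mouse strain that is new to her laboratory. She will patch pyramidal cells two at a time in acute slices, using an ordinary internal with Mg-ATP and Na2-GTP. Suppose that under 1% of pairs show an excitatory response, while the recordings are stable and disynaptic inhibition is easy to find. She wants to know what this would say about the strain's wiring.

**1. How does such a percentage arise?**

One cell is made to fire while its partner is monitored, so only synapses that transmit during recording are counted. In acute rat CA3 slices, ATP and GTP in the pipette hide most pyramidal-to-pyramidal connections: under 1% of pairs appear connected, versus about 4% without them. Low detection alone therefore demonstrates neither sparse wiring nor severed axons.

**2. Do her stable recordings and healthy inhibition exclude this problem?**

They do not. An already silent connection leaves a clean trace, and in rat CA3 disynaptic inhibition is about equally common with either solution.

**3. What should she do next?**

Masking is not established in mice, where patching can detect about 9% connectivity in CA3, so she should not apply a rat correction factor. She should alternate her usual internal with one lacking both nucleotides between slices from the same animals, testing hundreds of pairs per solution, watching for rundown and scoring blind. A clearly higher rate without nucleotides indicates masking. Meanwhile, she should report a detection rate and name the solution.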